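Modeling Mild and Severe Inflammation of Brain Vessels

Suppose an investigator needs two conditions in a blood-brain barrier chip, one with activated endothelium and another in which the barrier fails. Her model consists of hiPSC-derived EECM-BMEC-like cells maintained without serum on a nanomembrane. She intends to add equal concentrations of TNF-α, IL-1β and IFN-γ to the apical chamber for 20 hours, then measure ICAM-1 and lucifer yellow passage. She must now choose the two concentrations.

Both conditions probably lie below 100 pg/ml. Roughly 10 pg/ml of each cytokine activates these cells, 25 pg/ml breaks most barriers, and 50 to 100 pg/ml causes cell loss. A conventional pairing of 100 pg/ml with 10 ng/ml would therefore compare two layers with missing cells.

She should run untreated controls alongside 1, 10, 25, 50 and 100 pg/ml. Coverage is assessed first, by viewing the whole living monolayer under phase contrast. Chips too damaged to assay remain in the report.

Next comes a one-hour dye measurement. System permeability is Ps = Ct·V/(Ci·t·A), where Ct and V are the collected concentration and volume, Ci is input concentration, t is time and A is membrane area. Endothelial permeability follows from 1/Pe = 1/Ps − 1/Pm, with Pm measured on coated, cell-free chips. In units of 10⁻³ cm/min, controls should lie near 0.4, values up to 0.6 are tight, and those above 1.5 are disrupted. ICAM-1, read against same-day controls and nuclear counts, confirms activation.

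Because these landmarks derive from a single line and platform, her own series determines the final pair.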